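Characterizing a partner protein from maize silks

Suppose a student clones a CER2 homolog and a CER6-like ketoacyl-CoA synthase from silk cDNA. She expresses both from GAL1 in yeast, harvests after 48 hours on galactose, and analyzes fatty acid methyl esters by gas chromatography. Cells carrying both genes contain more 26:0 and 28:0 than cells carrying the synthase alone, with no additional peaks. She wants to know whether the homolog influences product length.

These profiles cannot exclude that role, because galactose induction can conceal an entire elongation cycle by maize proteins. She should express both genes from the constitutive GPD promoter on high-copy plasmids and grow a wild-type diploid host in selective glucose medium for 72 hours at 30°C. Promoter, sugar and duration should change together, since the decisive factor is unknown. Extension is indicated by a longer product, such as 30:0, that empty-vector and both single-gene controls lack. Any apparent upper limit remains provisional until examined across regimes and hosts.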